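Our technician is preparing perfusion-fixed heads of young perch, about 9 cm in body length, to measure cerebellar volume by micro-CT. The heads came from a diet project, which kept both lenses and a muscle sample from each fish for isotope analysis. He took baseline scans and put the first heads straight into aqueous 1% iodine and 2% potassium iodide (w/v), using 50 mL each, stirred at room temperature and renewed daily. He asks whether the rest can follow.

Yes, he can carry on as he began. Putting a fish head directly into iodine causes trouble when the lenses are still inside, because they become dense enough to harden the X-ray beam and throw dark streaks over neighbouring brain. These lenses stayed with the diet project, so that source of error is absent and no further dissection is called for. The remaining eye tissue should be left alone, as should the skull, which will not keep stain out of a fish this small.

His recipe is suitable, and four days is a sensible first estimate. He should confirm the timing in the ordinary way, by scanning the first heads at each solution change with unchanged settings. The cerebellum can lag behind the front of the brain, so it should decide the endpoint. It is ready once its outline is sharp, it stands well above the surrounding cavity in brightness, and its interquartile range has peaked and eased. He can then segment it and report its shrinkage alongside the volumes.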